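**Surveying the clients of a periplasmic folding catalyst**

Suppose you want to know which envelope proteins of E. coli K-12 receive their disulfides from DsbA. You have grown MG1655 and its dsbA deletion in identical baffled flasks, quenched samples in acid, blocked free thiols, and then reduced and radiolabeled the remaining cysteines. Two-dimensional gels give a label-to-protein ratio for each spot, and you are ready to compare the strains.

Grow both strains again in completely filled, sealed screw-cap tubes, alongside an aerated pair. In shaken flasks, some substrates acquire disulfides without DsbA, probably from air, and so look almost normal in the mutant. Identical flasks do not remove this background, but limiting oxygen slows it. Inoculate thinly, and quench in acid immediately after opening. Within each oxygen condition, divide the wild-type ratio by the mutant ratio, taking reproducible values of at least 1.5 as candidates. A protein found only in the tubes may still manage without DsbA in air.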